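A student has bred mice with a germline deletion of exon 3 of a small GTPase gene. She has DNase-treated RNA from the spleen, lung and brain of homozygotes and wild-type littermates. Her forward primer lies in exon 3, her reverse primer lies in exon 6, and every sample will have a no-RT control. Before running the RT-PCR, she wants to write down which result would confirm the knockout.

A quick prediction of blank knockout lanes could lead her to reject a true null.

**1. How could a full-sized band survive the deletion?**
The genome may hold a retrocopy, a spliced mRNA reinserted elsewhere as DNA. A recent copy keeps both primer sites and, if transcribed, gives a wild-type-sized product. This happens with mouse Rap1a.

**2. Would her controls expose it?**
They would not. The template is real RNA, so it survives DNase and leaves no-RT lanes clean. It also carries the exon junctions, which defeats junction-spanning primers.

**3. What should she do?**
She should first search the reference and alternative assemblies with the spliced mRNA for intronless matches. If any retain her primer sites, she should digest her products with an enzyme that cuts only the parent, including pure parental product to confirm complete digestion. Fragments present in wild types should vanish in knockouts, even if an uncut band remains. Sequencing several clones identifies that band's sources. Excluding exon-skipped transcripts also requires primers outside the deletion.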